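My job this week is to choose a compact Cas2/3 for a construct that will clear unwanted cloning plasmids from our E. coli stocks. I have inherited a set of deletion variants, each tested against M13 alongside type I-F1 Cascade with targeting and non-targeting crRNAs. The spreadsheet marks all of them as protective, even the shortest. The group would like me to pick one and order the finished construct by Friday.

The construct needs an enzyme that destroys DNA, and I don't yet know that any of these does. Type I-F1 Cascade can hold off M13 unaided. Choosing the shortest protective variant could therefore mean ordering a useless fragment.

I'll make a strain with Cascade and the targeting crRNA but no Cas2/3. The evidence for this effect comes from a single system, so I should check ours. If that strain resists M13 as well as wild type does, the spreadsheet tells me nothing about the deletions.

To choose among them, I'll give that strain, the full-length strain and each variant a multicopy plasmid with the PAM and fully matched protospacer. Parallel transformations will get a non-target plasmid. Dilutions go onto inducer plates selecting for all plasmids, on three separate days. My score is non-target colonies per microgram divided by target colonies per microgram.

A score above one isn't enough, since Cascade also hinders plasmids on its own. I need a clear gap between Cascade alone and full length, well beyond the daily scatter. Then I'll take the shortest variant near the full-length score and confirm degradation with purified protein. The order will have to wait.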